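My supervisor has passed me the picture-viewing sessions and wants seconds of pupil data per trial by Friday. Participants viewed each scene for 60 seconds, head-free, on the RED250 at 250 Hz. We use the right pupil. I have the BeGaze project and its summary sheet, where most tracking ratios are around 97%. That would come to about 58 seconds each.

Writing down 58 seconds could count long dropouts as data. SMI's ratio forgives anything labeled a blink, apparently however long, so a trial might really hold only 40 seconds.

I'll export the untouched right-eye samples, keep those with positive diameter outside blinks, and divide their number by 250. Those seconds over 60 give coverage. I'll also pull each trial's longest blink and initially exclude trials where it tops 5,000 ms. I don't know how common such gaps are here, so I'll graph coverage against the ratio before sending anything.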